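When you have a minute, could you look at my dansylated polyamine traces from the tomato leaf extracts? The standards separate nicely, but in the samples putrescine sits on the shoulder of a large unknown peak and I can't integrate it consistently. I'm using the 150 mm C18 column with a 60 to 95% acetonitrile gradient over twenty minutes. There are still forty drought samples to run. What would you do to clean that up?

I'd flatten the start of the gradient first. I don't have the traces here, but putrescine elutes early among the dansylated polyamines, and starting at 60% acetonitrile gives it little room to separate from leaf components. Try 45% for two minutes, rising to 65% at twenty minutes and 95% at twenty-eight. Hold for five minutes, then re-equilibrate for ten. Inject only 5 to 10 µL, in solvent as close to the starting mixture as solubility allows, because neat acetonitrile broadens early peaks.

Test this on a pooled extract that includes droughted leaves, alongside the same pool spiked with putrescine and a reagent blank. The spike confirms which peak is yours. If the unknown appears only in extracts, it is probably a dansylated amino acid, phenolic or other amine. If it is also large in the blank, suspect a reagent product such as dansylamide, and use fresh dansyl chloride and ammonia-free reagents.

If the shoulder persists, clean up the derivatives. Quench excess dansyl chloride with about 100 µL of 100 mg/mL proline for thirty minutes in the dark, extract into 500 µL toluene, dry a fixed portion of the upper layer and redissolve it. Most dansyl amino acids stay in the alkaline aqueous phase, so leave the interface behind. If you already do this, try methanol in place of acetonitrile, starting around 60%, since it changes selectivity, and watch the higher pressure. A phenyl-hexyl column would be my fallback.

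Hold the forty samples until the pool gives resolution of about 1.5 and repeat areas within 5%. Drought may change the unknown too, so integrating a shoulder could create a false treatment effect. Then run them in random order with fresh calibration, 1,7-diaminoheptane added before derivatization as an internal standard, and the pool every ten injections.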